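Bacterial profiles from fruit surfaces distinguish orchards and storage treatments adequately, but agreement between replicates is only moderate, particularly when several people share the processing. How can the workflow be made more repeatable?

Standardise how cells are removed from the fruit first, because swabbing pressure and coverage are the likeliest differences between people.

1. Replace hand swabbing with a timed wash, such as 10 minutes at 150 rpm in PBS with 0.05% Tween 20, at a fixed volume per surface area. Collect cells on a 0.2 µm filter. For easily damaged fruit, swab within a template using a set stroke count.

2. Pool five to ten fruit of similar ripeness per replicate, treating stem and calyx ends consistently, since their communities differ.

3. Fix the time to processing, kit lot and bead-beating settings.

4. Use one master mix, consistent template input and the fewest PCR cycles that work, usually 25 to 30.

5. Spread every orchard and treatment across operators and batches, with a blank and a mock community in each batch, and include operator in the analysis.

To locate the noise, have everyone extract three aliquots of one pooled wash and also process three fruit pools from one lot. Disagreement among aliquots implicates extraction or PCR, while operator differences confined to the fruit pools implicate washing. If only the pools vary, and equally for everyone, add more fruit per replicate. Should one step remain operator dependent, assign it to one person.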